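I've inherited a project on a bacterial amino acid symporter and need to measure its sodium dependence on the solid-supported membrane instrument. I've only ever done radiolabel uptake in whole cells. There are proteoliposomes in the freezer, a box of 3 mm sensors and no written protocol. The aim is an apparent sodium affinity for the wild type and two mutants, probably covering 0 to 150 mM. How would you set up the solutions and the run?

I'd apply amino acid jumps at a series of fixed sodium concentrations, keeping sodium identical within each solution pair, because sodium jumps produce large artifacts.

- Make two buffers containing 30 mM HEPES and 2 mM magnesium chloride, adjusted to pH 7.4 with KOH, plus 150 mM NaCl or choline chloride. Mix them to give 0, 1, 2.5, 5, 10, 25, 50, 100 and 150 mM sodium.
- Split each mixture. Add sodium-free substrate at about ten times its uptake Km to the activating half, and an equal concentration of a similar, nontransported amino acid to the other. Recheck the pH.
- Treat sensors with 0.5 mM octadecanethiol in isopropanol for an hour, rinse and dry. Add 1.5 µL diphytanoyl phosphatidylcholine (7.5 mg/mL in decane), then immediately 50 µL buffer. Add 10 µL briefly sonicated proteoliposomes at about 2 mg/mL lipid and spin at 2,500 g for 30 minutes.
- Run nonactivating, activating and nonactivating solutions for one second each, in triplicate, equilibrating for several minutes at each new concentration.

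Test the wild type at 150 mM first to check the frozen stock, and repeat that point periodically to track rundown. Subtract protein-free liposome responses, normalize peaks within each sensor and fit a Hill equation, using three sensors per variant. Add lower concentrations if 1 mM gives a large response. If a mutant doesn't saturate, retest with more substrate or report a lower bound on its half-saturation concentration.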